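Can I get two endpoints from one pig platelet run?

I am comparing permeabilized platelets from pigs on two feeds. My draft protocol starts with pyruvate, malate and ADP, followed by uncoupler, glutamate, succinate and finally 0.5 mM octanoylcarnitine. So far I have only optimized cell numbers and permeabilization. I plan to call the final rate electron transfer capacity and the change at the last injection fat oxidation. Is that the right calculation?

Best answer: A quick calculation that way could understate capacity and hand you a negative value for fat oxidation. In human platelets uncoupled on NADH-linked substrates, that dose of octanoylcarnitine can push respiration down. Support for this is sparse and may not carry over to pigs, but a late addition cannot measure fat oxidation capacity in either case.

Your main change is to run two chambers. Leave octanoylcarnitine out of the first. Give it pyruvate, malate, glutamate, succinate and ADP, note the coupled rate, and titrate uncoupler to the peak. That peak, less the rate after a closing dose of antimycin A, is your electron transfer capacity.

Start the second with ADP and 0.1 mM malate, and let it settle. Add octanoylcarnitine and then cytochrome c. The increase from the low-malate plateau to the cytochrome c plateau is your fat oxidation value. You can carry on with the other substrates and uncoupler, but trust that maximum only if it agrees with an otherwise identical run lacking octanoylcarnitine.

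Before antimycin, get both chambers uncoupled on succinate, glycerophosphate and rotenone. Retitrate, as platelets can need extra uncoupler after glycerophosphate. If the chambers disagree, check for underdosing. If they agree, NADH pathway inhibition is still possible, because rotenone hides it. Also look for uncoupled capacity falling clearly below the matching ADP-stimulated rate, which points to inhibition, drift or poor uncoupler dosing.

To learn how pig cells behave, spend a pilot sample on injecting octanoylcarnitine at the uncoupled plateau, with vehicle in the neighbouring chamber to reveal drift. Read close to the injection and calculate the loss as 1 − [(after − R)/(before − R)], where R is antimycin-resistant flux. A loss alone is no evidence of faulty fat metabolism.

If you can fill just one chamber, choose your more important endpoint, or validate early octanoylcarnitine in a few paired runs before relying on it for both.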